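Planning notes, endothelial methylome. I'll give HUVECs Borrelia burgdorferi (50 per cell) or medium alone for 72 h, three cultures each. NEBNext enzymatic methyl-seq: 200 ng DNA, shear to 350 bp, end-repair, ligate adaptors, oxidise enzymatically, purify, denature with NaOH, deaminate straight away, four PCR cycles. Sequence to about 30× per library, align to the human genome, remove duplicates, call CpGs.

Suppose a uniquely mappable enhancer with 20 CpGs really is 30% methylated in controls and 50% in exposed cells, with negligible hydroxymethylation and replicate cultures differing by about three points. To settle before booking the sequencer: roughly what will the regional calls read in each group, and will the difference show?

The readout counts cytosines that survive deamination, so an unmethylated base that escapes conversion reads as methylated, and an unprotected methylated base reads as unmethylated. Ordinarily these errors are roughly 0.5% and a few percent, respectively. At 0.5% and 3%, the true values would read 29.5% and 48.8%. Halving the gap would require errors totalling 50%, and nothing in this workflow invites such failure. With no biological difference, both groups would read near 30%, since mimicking the increase would require nearly 30% non-conversion in exposed libraries alone.

Borrelia DNA will consume some reads, but it will not align to a unique human enhancer and so cannot dilute its methylated fraction.

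Sampling matters more. Twenty CpGs at 30× give about 600 calls per library, although calls on one fragment are correlated. Allowing roughly three to five points of sampling error alongside the three-point culture variation gives a standard error of about four to five points on the group difference.

The enhancer should therefore read about 30% in controls and 49–50% in exposed cells. The gap of nearly 20 points should show clearly in a regional comparison, even though individual CpGs will be noisy.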